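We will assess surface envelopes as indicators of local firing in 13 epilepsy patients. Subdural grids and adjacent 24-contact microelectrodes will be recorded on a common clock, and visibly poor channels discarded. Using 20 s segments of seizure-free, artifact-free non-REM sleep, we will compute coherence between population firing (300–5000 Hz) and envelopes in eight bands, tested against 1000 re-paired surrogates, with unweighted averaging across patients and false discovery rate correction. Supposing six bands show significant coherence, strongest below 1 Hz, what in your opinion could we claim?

Let's start with what each sensor sees. The grid mainly measures summed synaptic currents, while the microelectrode's high band mainly measures nearby spikes. If they were unrelated, true pairings would look like our surrogates. Could electrical leakage link them anyway? Action potentials contribute very little at the surface in conventional EEG bands, and shared noise would have to wax and wane in both recordings, which is unlikely to dominate clean sleep segments.

Next we have interictal discharges, which can occur in seizure-free sleep and raise both firing and broadband amplitude. Frequent ones could inflate coherence appreciably, so we should confirm that our screening excluded them. Still, non-REM cortex continually alternates between active and silent states, changing firing and faster rhythms together below about 1 Hz. That is the likeliest source of our pattern, and this shared drive is a legitimate reason for an envelope to track firing.

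So we could claim that surface envelopes in those six bands carry information about nearby population firing during non-REM sleep in these patients, mainly on timescales of a second or longer. We should report coherence magnitudes and phases to show how useful they are, without extending the claim to causation, waking or scalp EEG.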